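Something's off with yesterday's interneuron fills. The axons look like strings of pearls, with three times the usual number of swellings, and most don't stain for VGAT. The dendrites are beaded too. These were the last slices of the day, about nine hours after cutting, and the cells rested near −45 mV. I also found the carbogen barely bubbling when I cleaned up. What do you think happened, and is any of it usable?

Those slices were almost certainly hypoxic and deteriorating. Weak carbogen deprives them of oxygen and lets bicarbonate ACSF turn alkaline, and at nine hours they had little reserve. As ion pumps fail, cells depolarise and their processes swell into beads. That explains the resting potentials, the dendrites and the extra swellings without VGAT.

I'd exclude these cells from bouton counts, diameter measurements and physiology. Counting only VGAT-positive swellings won't rescue them, because injury can redistribute vesicles and distort real boutons. Soma position and the broad layout of a continuous axon may still help identify cell type, provided you flag the damage. Judge yesterday's earlier cells individually, since you don't know when the gas dropped. Plotting resting potential against recording time may show you.

For the next run, I'd do the following.

1. Check the cylinder, regulator and tubing, and replace the bubbler if it's clogged. Look for steady, fine bubbles whenever you take a slice.
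2. Gas the ACSF for at least 20 minutes before use. Confirm a pH of 7.3 to 7.4 and your usual osmolarity, typically about 300 mOsm, then recheck in the afternoon.
3. Hold slices covered at room temperature after recovery, and aim to finish anatomical fills within six hours of cutting.
4. Choose smooth cells at least 50 µm deep, and set acceptance criteria beforehand. A stable resting potential below about −55 mV with overshooting spikes is a reasonable start, adjusted for subtype and junction potential.
5. Fix promptly after filling in fresh, buffered 4% paraformaldehyde, keeping the slice oxygenated until then.

Fill one cell early and one late that day. If both look normal, the gas was the likely culprit, and if only the late one beads, shorten your day. If both are depolarised and beaded, remake the ACSF and use a fresh batch of internal.

Keep a few of yesterday's images as a reference for spotting milder beading, which can easily pass for boutons.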